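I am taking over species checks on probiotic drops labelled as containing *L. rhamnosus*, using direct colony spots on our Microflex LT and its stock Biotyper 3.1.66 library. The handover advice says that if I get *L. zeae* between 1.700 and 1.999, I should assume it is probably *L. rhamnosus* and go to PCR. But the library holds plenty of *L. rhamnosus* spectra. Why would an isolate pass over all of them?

The reason it misses its own entries is unsettled. I know that the software returns the nearest stored spectrum and that these two species have similar protein profiles. That resemblance, together with uneven library coverage, may contribute.

The behaviour itself is clear enough to plan around. With this setup, most supplement isolates of *L. rhamnosus* get the right name, but some get a weak *L. zeae* call with their true species absent from the top matches. So I was wrong to take comfort from the number of reference spectra. If I trusted that absence, I could report an undeclared organism in correctly labelled drops.

I also don't need the explanation to finish the job. Primers PrI/RhaII amplify *L. rhamnosus* but not *L. zeae*, which resolves the call whatever went wrong in the matching. Sequencing 16S would not separate them dependably.

For each such colony I will restreak, extract DNA and run PrI/RhaII first, with both controls. I expect a band from nearly every one, and I'll log those as *L. rhamnosus* and confirm them with another species-specific PCR.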